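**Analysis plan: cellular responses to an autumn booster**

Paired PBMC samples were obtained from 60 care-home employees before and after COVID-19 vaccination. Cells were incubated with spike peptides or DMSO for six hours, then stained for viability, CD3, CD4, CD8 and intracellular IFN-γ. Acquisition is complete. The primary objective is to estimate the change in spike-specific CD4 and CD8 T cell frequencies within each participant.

IFN-γ from peptide-specific T cells can activate MAIT, γδ and NK cells in cultures lasting around 24 hours, adding a signal that DMSO subtraction cannot remove. These cultures ended at six hours, before that response is expected to develop, so conventional gating is appropriate and no further lineage exclusions are required.

We will select live, single CD3+ lymphocytes, separate CD4+ and CD8+ cells, and calculate the IFN-γ+ percentage of each. After subtracting each sample's DMSO value, we will report within-participant changes with 95% confidence intervals.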